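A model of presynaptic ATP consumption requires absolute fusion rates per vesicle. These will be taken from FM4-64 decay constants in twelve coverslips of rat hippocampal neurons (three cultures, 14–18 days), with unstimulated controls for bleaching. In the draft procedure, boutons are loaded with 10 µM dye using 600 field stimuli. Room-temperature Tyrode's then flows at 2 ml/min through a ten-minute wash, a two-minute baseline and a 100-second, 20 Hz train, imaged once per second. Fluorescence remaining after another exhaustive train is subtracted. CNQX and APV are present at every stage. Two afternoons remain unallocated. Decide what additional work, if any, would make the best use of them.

A labelled vesicle has a fairly quiet time until the train begins. CNQX and APV suppress the recurrent activity that would unload it during the wash, and ten minutes of flow should remove most surface dye. Bleaching is measured, and the final train identifies fluorescence that was never releasable. One frame per second is ample for a decay lasting tens of seconds. I see little to gain from more work on those points.

Now the vesicle fuses. Its dye has to leave the membrane or diffuse away along it before retrieval, and FM4-64 takes on the order of seconds to wash out of a membrane. After full collapse, that matters little. After a brief opening, the vesicle may close with much of its dye still inside, having incurred recycling costs while registering as only a fraction of an event, although labs have reported mixed results on such partial release. The decay constant therefore reflects the fusion rate multiplied by the fraction of dye lost per fusion. How often brief openings occur in your conditions is uncertain, but any retention would make the absolute rate, and hence ATP demand, too low.

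Nothing in the draft would reveal this. A partly emptied vesicle loses the rest on later rounds, so the curve can look smoothly exponential and the final residue can be small. More coverslips would only tighten the estimate around the same bias. What would expose it is changing how readily the dye escapes while leaving the stimulation alone.

Use the two afternoons to compare FM4-64 with the faster-departing FM2-10 on interleaved sister coverslips, with identical trains and flow, and with a suitable concentration and bleaching control for each dye. If the decay constants agree within the precision the model needs, substantial retention becomes less likely, and you can proceed with complete release as a stated assumption. If FM2-10 is clearly faster, enter the FM4-64 values only as lower bounds. Since FM2-10 could also be partly retained, the absolute rates should then come from a reporter that needs no dye escape, such as a vesicular pHluorin with reacidification blocked.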